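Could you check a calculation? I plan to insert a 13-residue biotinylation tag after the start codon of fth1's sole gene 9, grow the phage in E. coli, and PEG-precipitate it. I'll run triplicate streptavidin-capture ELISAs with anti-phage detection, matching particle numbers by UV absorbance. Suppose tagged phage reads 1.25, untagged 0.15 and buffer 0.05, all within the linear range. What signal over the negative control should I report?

The calculation depends on the extra signal coming from biotin attached to phage. The host's BirA can biotinylate the tag in the cytoplasm before pIX is assembled, and the N-terminus of pIX can accommodate a short, accessible peptide. Incomplete biotinylation would reduce the signal without invalidating it.

PEG precipitation can carry over some medium biotin and the host's own biotinylated protein. These could occupy streptavidin, but neither is recognised by anti-phage antibody, and a reading of 1.25 shows that ample capture capacity remains. Residual PEG or debris could also promote nonspecific sticking, but the identically prepared untagged phage measures this at only 0.10 above buffer.

Co-precipitated nucleic acid could distort the UV matching. Explaining the result this way would require about twelve times more tagged than untagged particles, which is implausible for parallel preparations with ordinary phage spectra.

The signal to report is 1.25 − 0.15 = 1.10 absorbance units above the untagged control. As a fold difference after buffer subtraction, it is (1.25 − 0.05)/(0.15 − 0.05) = 12-fold. The uncorrected ratio is 8.3, so the subtraction should be stated.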